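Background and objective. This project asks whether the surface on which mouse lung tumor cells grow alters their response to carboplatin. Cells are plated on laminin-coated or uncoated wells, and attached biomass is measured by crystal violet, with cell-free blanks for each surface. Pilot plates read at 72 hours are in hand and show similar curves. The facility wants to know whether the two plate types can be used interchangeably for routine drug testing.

Staining signal arises from all attached cells, including any that carboplatin has arrested but not yet killed. Early agreement, however precise, could therefore hide a large difference in survival. Because such masking has little direct evidence and is only inferred for coatings, we will test 120-hour exposures alongside 72-hour exposures in three independent runs, at densities permitting continued growth.

Signals will be normalized to untreated wells of the same surface and duration. We will report IC50(coated)/IC50(uncoated) by exposure time, with confidence intervals from per-run log ratios. Agreement at 72 hours alone will not establish interchangeability.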